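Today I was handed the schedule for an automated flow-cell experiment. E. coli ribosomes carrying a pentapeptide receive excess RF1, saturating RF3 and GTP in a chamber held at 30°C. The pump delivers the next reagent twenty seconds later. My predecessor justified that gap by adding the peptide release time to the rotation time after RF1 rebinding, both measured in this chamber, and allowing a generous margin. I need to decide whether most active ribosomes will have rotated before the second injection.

Could that sum be missing anything large? It would be at 20°C, where ribosomes terminating for the first time need roughly half a minute to activate, a step that rebinding measurements never see. Our chamber is at 30°C, though, where activation takes less than a second and the whole wait from binding to rotation is about one second. That correction disappears into a twenty-second gap. My predecessor's estimate serves this purpose, so I will keep the schedule and program the pump as written.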